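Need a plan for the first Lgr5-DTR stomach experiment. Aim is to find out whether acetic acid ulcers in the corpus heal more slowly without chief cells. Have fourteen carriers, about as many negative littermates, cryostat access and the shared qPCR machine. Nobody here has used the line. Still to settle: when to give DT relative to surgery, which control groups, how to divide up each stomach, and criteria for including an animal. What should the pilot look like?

I'd spend the first six carriers establishing ablation without surgery. Lgr5 may mark only a subset of chief cells, concentrated along the lesser curvature, so you need to know what disappears where you'll place the ulcer.

Give four carriers DT at 50 µg/kg intraperitoneally on days 0 and 2, collecting two on day 3 and two on day 7 to assess recovery. Include two saline carriers and two negatives given DT. Weigh daily and examine intestine and liver, since ablation is systemic and repeated dosing can be toxic. Meanwhile, standardize the ulcer in spare wild types, starting with glacial acetic acid on the serosa for about 25 seconds through a capillary.

If ablation is convincing, run the remaining eight carriers this way:

- Operate a day after the last dose. Add postoperative DT only if chief cells returned quickly and dosing was tolerated.
- Use eight sex-matched negatives given identical DT and surgery. Save saline carriers with ulcers for the full study.
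- Collect everyone at day 7 after surgery. This estimates variability, but you'll eventually need a day 2 or 3 group to separate slower healing from larger starting ulcers.
- Open along the greater curvature, pin flat and photograph with a ruler. Snap freeze a corpus strip from a consistent site away from the ulcer for Gif and Pgc qPCR. Fix the whole ulcer in 4% PFA, bisect it and cryoprotect in 30% sucrose.
- Measure ulcer area and epithelial gap blind, and stain for GIF, GSII, Ki67 and GFP.
- Require confirmed genotype, complete dosing and a technically sound acid application. Set humane endpoints and an ablation threshold beforehand, report all losses, and never exclude on final ulcer size.

Judge ablation a day after the last dose by counting GIF-positive cells, away from any ulcer, because injury itself suppresses chief cell markers. Don't require a fall in Lgr5 by qPCR or in situ hybridization. After repeated DT it can stay at control levels with chief cells almost gone, apparently because surviving gland and isthmus cells upregulate it. This may not hold in every lab, so check Lgr5 against GIF counts in your pilot.

If most chief cells survive, try three daily doses. Failing that, reframe the question around Lgr5-positive cells or move to a broader chief cell driver with inducible DTR.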